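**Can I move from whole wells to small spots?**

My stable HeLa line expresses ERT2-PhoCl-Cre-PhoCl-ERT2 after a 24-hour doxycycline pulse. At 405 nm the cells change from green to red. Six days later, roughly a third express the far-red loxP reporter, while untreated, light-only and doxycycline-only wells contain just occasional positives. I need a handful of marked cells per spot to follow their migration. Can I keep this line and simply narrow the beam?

The usual approach is to keep the line and reduce the illuminated area, and its weak point is trusting colour change as proof of active Cre. With PhoCl and ERT2 on both sides, stable, inducible cells can photoconvert yet fail to recombine. When that happens, the remedy is full-length Cre with a free N-terminus, followed by one PhoCl and tandem ERT2 domains.

Your day-six reporter result rules that failure out. Switching requires both induction and light, and you waited long enough for leak to appear. The construct works under your expression conditions, so go ahead without recloning.

Keep the same doxycycline dose, washout and exposure schedule. Narrow the field, then check that irradiance at the sample is unchanged. At your yield, exposing about fifteen cells should mark around five, although individual spots will vary. Record their coordinates and space them widely enough that migrating descendants stay distinguishable. Include a doxycycline-only well in each run, and score it alongside the spots to estimate how many marked cells are background.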